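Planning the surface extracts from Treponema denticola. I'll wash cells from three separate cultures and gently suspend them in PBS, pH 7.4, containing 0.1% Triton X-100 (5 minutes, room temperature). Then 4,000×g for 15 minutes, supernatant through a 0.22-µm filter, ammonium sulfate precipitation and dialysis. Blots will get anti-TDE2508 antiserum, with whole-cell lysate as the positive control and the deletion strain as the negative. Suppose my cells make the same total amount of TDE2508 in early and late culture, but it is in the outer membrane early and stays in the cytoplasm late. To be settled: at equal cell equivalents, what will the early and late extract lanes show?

The extract lanes report how much TDE2508 is released by the detergent, so the result depends on which compartments this treatment opens. The spirochaete outer membrane is loosely attached and unusually sensitive to mild non-ionic detergent. At 0.1%, Triton X-100 is several times above its critical micelle concentration, and five minutes should strip much of that membrane, along with some periplasmic material, while leaving the protoplasmic cylinders largely intact. The spin pellets most of the cylinders and the filter removes nearly all the rest. Precipitation and dialysis then concentrate the released protein in the same way for both samples.

Could cytoplasmic protein leak out and fill in the late lane? Older cultures contain some damaged cells, but anything already spilled into the medium is discarded during washing. To erase the contrast, a large share of the remaining cells would have to empty during a brief, gentle extraction. Minor leakage is much more likely, and that would give only a faint band beside the one produced by stripping the outer membrane.

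Early in culture, then, TDE2508 is in the layer being removed and will pass into the supernatant. Late in culture, it is inside the cylinders and will be discarded with the pellet. Loading equal cell equivalents preserves this difference, even though the cells contain the same total amount. Whole-cell lysates should show the band at similar strength at both stages, and its absence from the deletion strain will confirm its identity.

Across the three cultures, the early extract lanes should show a clear TDE2508 band, and the late extract lanes should show little or none.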